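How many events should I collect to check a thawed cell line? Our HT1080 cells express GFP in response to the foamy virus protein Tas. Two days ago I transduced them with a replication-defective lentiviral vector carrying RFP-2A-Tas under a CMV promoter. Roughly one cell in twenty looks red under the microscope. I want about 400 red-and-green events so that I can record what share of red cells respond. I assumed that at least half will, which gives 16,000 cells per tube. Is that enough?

The usual approach is to assume that half or more of the red cells will be green, and its flaw is that a red cell need not be making Tas. That matters in a foamy virus infection where RFP has its own constitutive promoter while Tas must start from the weak viral internal promoter. Silent or defective genomes then still give red cells, and one in ten is a safer first guess for the overlap.

In your vector, however, CMV drives a single transcript encoding both proteins. Cells that make RFP also make Tas, and the internal promoter plays no part. Most red cells should turn green, so go ahead as planned.

1. Set your gates with untransduced indicator cells, and set compensation with single-color controls.

2. Calculate the total as N = k/(f × p), where k is the number of double-positive events wanted, f is the red fraction, and p is the green share of red cells. Your figures give 400/(0.05 × 0.5) = 16,000.

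3. Apply that stopping count to live single cells, so that debris does not use it up. Your microscope estimate of f is rough, so check it as the first tube runs and adjust N if necessary.

4. Divide the double-positive count by the total red count, and report that share together with f.

5. Estimate the relative standard error of the share as sqrt((1 − p)/k). With p = 0.5 and k = 400, it is about 3.5%, and it gets smaller if more cells respond.

If most red cells are green, the thawed line responds to Tas and your check is complete. If few are, look at the instrument settings and then at the cells and vector, because low overlap is not expected with this construct.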